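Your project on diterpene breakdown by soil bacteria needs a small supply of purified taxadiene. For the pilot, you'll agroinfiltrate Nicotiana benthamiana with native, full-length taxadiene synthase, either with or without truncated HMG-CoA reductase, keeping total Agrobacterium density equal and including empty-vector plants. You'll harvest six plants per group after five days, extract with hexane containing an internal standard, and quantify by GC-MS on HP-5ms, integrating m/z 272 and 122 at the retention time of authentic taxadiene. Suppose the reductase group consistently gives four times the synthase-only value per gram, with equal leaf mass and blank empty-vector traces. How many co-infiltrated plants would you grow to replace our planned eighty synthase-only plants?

The arithmetic gives us eighty divided by four, or twenty plants, provided the extra signal is taxadiene. Equal leaf mass lets us convert yield per gram to yield per plant, the internal standard covers extraction losses, and a consistent fourfold difference across six plants is unlikely to be noise.

Now let's draw the compartments. Full-length taxadiene synthase retains its transit peptide and goes to the plastid, where its GGPP comes mainly from the MEP pathway. Truncated HMG-CoA reductase boosts the mevalonate pathway in the cytosol. Some precursor crosses between them, and some synthase might escape import, so a real gain is possible. But fourfold is surprisingly large for an enzyme feeding a different compartment, and equal total Agrobacterium density gives us no reason to credit a higher synthase dose.

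What else could rise? The reductase can drive accumulation of the plant's own isoprenoids. Other diterpene hydrocarbons share the molecular ion at m/z 272, and diterpene alcohols can produce it by losing water. The m/z 122 fragment and matching retention time favor taxadiene, but neither is unique, and integrating those ions would include any coeluting compound that produces them. The blank empty-vector traces don't exclude this, because those plants lack the reductase too. We have no group showing what the reductase makes by itself.

We can't say that interference is the explanation, but if it is, twenty plants could leave us with only a quarter of the taxadiene we need. We should therefore infiltrate a few reductase-only plants and run their extracts in full scan beside the co-infiltrated extracts and authentic standard. If the reductase-only trace is blank there and the enlarged peak matches the standard's spectrum, twenty plants is a sound replacement. Until then, the risk of a shortfall is enough to keep the plan at eighty.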